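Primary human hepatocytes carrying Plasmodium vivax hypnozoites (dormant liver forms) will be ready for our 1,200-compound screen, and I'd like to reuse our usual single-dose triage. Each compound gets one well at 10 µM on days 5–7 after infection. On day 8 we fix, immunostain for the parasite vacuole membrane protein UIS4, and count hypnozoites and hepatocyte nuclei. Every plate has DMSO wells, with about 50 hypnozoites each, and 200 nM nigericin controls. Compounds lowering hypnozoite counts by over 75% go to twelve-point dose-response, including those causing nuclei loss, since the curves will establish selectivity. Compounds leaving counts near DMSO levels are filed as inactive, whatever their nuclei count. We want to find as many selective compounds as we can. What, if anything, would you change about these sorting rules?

Your count registers UIS4-positive structures still present on day 8. For a compound to score, it must both harm the parasite and cause that stained structure to disappear, so it is worth asking when those two events come apart.

A low count could simply mean that hepatocytes died and detached, taking their parasites with them. You have covered that, because the dose-response curves will separate toxicity from selective killing. Counting noise is also unlikely to hide a strong hit. With about 50 hypnozoites per well, sampling error is around seven, so a true fall to twelve would hardly ever look like DMSO, even allowing for extra variation between wells.

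A normal count is less straightforward. UIS4 staining does not show that a parasite is alive, and removing a dead parasite's vacuole probably depends in part on a functioning host cell. A slow compound could leave stained remnants in a healthy culture. That is a limit of the day 8 endpoint, and no sorting rule can pick those wells out. Nigericin shows that clearance can happen in time, but only for that compound at 200 nM.

Now consider a compound that kills hypnozoites at 0.3 µM but also kills hepatocytes at 10 µM. At your screening dose, it could stop the host cells before they clear anything, leaving UIS4-positive remnants attached to the plate. You would see reduced nuclei and a near-normal hypnozoite count, and you would discard a compound with roughly thirtyfold selectivity. You cannot rely on toxicity to lower the parasite count, because these wells are precisely the ones where it has not. They might instead hold living parasites in surviving cells, but one well cannot distinguish the two. How often this happens is unknown, yet the loss would be permanent, since your curves only examine compounds that advance.

I would therefore keep your hit rule and change the inactive rule. File a compound as inactive in this assay only when both hypnozoites and nuclei are near DMSO levels. Treat any non-hit with clear nuclei loss as unresolved, retest it at 1 and 0.1 µM, and send it to full dose-response if hypnozoites fall where the hepatocytes are spared.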